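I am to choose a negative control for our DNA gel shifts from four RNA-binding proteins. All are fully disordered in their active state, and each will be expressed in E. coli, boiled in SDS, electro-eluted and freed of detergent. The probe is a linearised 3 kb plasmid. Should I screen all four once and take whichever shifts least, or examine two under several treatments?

The obvious objection is that boiling destroys folding, but these proteins have no fold to lose. What bothers me more is selecting for inactivity in material that comes straight out of an earlier procedure. Anything carried forward can hold back the next reaction, so a blocked sample passes for an incapable one. Library makers meet this when an enzyme mix that readily cuts free hairpin adapters barely works in a finished ligation. Some unknown leftover is probably responsible, and column cleanup restores cutting.

My leftover would be bacterial RNA. It can accompany a protein through SDS boiling, the gel and electro-elution, and suppress its DNA shift, probably by sitting where DNA would bind. The quick screen might simply select the most contaminated preparation, and my negative control could start binding with the next batch.

So I will examine two properly. For each, I will mock-incubate one portion and digest another for 30 minutes at 37°C, starting from 0.5 units of RNase A plus 20 of T1 per 500 ng. Both get titrated over 0.1–0.8 µg against 12 ng of probe, beside RNase-plus-DNA and protein-only lanes. A candidate qualifies only if it still fails to shift while demonstrably soluble and RNA-free. If the RNA resists or the protein drops out of solution, I will try anion exchange, or 4–8 M urea washes on a column followed by refolding.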